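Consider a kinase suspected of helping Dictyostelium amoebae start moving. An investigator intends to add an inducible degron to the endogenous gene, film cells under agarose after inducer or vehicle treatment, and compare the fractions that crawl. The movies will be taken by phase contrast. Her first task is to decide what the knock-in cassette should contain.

The cassette should add a linker, a minimal degron and a short epitope such as HA. A fluorescent protein, though convenient, can impair the kinase until vehicle-treated cells crawl as poorly as depleted ones. The comparison then shows nothing, even though degradation works and less demanding phenotypes still respond. Choose the small tag first and let the logistics follow: select with a separately expressed drug marker, genotype clones, and monitor depletion by immunoblot. Evidence for the size advantage is limited, so confirm that uninduced cells crawl like the untagged parent under agarose.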